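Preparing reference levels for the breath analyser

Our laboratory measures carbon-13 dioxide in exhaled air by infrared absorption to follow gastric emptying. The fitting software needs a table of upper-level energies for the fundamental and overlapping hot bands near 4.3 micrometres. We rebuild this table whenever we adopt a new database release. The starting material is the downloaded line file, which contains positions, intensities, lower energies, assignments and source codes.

The customary shortcut is to average E″ + ν by upper assignment, but this mixes different levels wherever P/Q/R letters are wrong. Many otherwise accurate records can be affected. How widely this occurs is unknown, so check each release.

1. Locate the parent list, flagging purely calculated positions and incomplete assignments, because neither belongs in empirical averages.
2. Match on lower assignment, wavenumber (±0.005 cm⁻¹) and intensity (within twofold, under identical temperature and abundance conventions). Omit branch, upper J and upper parity, because including them would hide the conflicts. Vary the tolerances to expose chance matches.
3. Tally agreements, conflicts and unmatched lines, since a negligible error rate lets you keep the labels.
4. Resolve conflicts by finding the allowed trusted level that reproduces E″ + ν, since this sum is independent of the letter. Inspect raw records to exclude parsing faults, then amend branch and parity, saving the originals.
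5. Group by repaired labels without a wavenumber filter, so that true discrepancies survive.
6. Compare residuals before and after, because label errors should vanish at all intensities. Log relabellings, position differences and unmatched lines separately.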